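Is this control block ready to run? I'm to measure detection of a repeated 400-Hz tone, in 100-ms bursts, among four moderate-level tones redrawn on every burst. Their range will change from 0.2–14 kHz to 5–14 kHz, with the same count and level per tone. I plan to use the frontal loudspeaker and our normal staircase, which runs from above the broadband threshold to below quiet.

A small set of random distractors is being squeezed into less space, and that can hurt far more than an energy calculation suggests. The likely reason is that the target acquires neighbours which are hard to distinguish from it. When sparse tones are confined to three octaves around a signal, the penalty can be about 20 dB, enough to overrun a staircase.

For that to happen, though, the retained band has to be near the signal. My lowest masker tone will be more than three and a half octaves above 400 Hz, so this change removes all the close neighbours. Moderate tones that far above also contribute negligible energetic masking. I expect thresholds near quiet, which the staircase already covers, and I'll run the block as written.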